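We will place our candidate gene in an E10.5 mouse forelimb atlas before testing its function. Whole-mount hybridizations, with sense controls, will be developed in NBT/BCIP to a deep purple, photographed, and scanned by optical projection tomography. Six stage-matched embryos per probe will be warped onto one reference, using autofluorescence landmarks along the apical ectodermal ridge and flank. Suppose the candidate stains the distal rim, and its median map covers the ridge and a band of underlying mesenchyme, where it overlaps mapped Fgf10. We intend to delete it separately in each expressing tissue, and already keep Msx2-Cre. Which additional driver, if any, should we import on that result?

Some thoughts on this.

Msx2-Cre covers the ridge, so the obvious addition is Prx1-Cre for limb mesenchyme. That purchase rests on the mesenchymal band being real, and I need to ask whether this map can separate a thin epithelium from the cells directly beneath it.

Sense controls address nonspecific staining, and stage matching limits differences in bud shape. Taking the median of six embryos should suppress random warping errors, but it will preserve any error that all six share.

The stain could supply one. Deep purple NBT/BCIP absorbs both the excitation light and the emitted autofluorescence. A gene expressed at the distal rim therefore darkens exactly the place where the ridge landmarks must be found. The apparent edge can shift in every embryo, and the warp would then assign signal to the wrong layer of the reference. Dense precipitate also transmits so little light that reconstruction can smear it into neighbouring tissue. Since the ridge is only a few cells thick, modest errors could make a purely ectodermal domain, or a purely mesenchymal one, appear to span both.

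Does the Fgf10 overlap help? Fgf10 is mesenchymal, but it was mapped from other embryos. The overlap shows that two signals landed on the same reference coordinates, which a misplaced ridge signal would also do. Expression in both tissues remains plausible, but I think the risk of a false band is substantial, and these maps cannot settle it.

I would import no driver on this result yet. First I would section a few of the hybridized limbs across the ridge, including a more lightly developed one, and see which side of the epithelial boundary holds stained cells. If staining is confined to the ridge, the existing Msx2-Cre is the appropriate driver. Prx1-Cre becomes worth importing only if the sections show signal within mesenchymal cells.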